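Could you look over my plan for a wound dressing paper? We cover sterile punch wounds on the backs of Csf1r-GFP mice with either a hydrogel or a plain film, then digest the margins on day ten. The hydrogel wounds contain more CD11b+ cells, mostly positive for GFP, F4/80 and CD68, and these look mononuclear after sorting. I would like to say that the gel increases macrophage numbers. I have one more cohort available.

The usual approach is to count the triple-positive cells as macrophages, but that gate can contain a second population. In inflamed mouse skin, Ly6G+ cells of probably non-monocyte origin can carry all three markers and look mononuclear. They can also gather after monocytes, so sampling on day ten does not exclude them. Your gel could be increasing either population.

This pattern is known from infected skin, and its frequency in sterile wounds is uncertain. Use your cohort to find out.

1. Add Ly6G and Ly6C to the panel, which is the change that matters most. Buy clone 1A8 for Ly6G, as RB6-8C5 recognizes both antigens.
2. Harvest both dressing groups at several times, such as days three, seven and ten, in case the dominant population changes.
3. Select live CD11b+ singlets lacking CD19, CD90 and NK1.1. Be strict about doublets, which can imitate mixed phenotypes.
4. Divide Ly6C+Ly6G− from Ly6C+Ly6G+ cells. Then assess GFP, F4/80 and CD68 in each, using fluorescence-minus-one controls.
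5. Compare each subset's cells per wound between dressings. The monocyte/macrophage share is at most 100% minus the Ly6G+ percentage, since the rest may include eosinophils and dendritic cells.
6. If a population remains doubtful, examine it in separate CX3CR1-GFP mice. Lack of that reporter makes monocyte origin unlikely. Surface CD115 is a poor substitute because it can be undetectable in skin digests.

If Ly6G+ cells are rare under both dressings, the concern disappears. If they are common, your claim holds only if the Ly6G− cells bearing macrophage markers increase. Report any Ly6G+ increase by phenotype, without assuming that the cells are classical neutrophils. For now, you can say that the gel increases CD11b+ myeloid cells.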